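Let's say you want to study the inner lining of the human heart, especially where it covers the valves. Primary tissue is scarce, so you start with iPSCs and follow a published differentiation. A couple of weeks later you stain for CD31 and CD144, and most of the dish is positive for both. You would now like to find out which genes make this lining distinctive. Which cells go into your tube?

You're tempted to take all the double positives. But what would a blood vessel cell look like on that plot? Exactly the same, and these cultures contain them. Pool everything and you blur the very distinction you came to study.

So ask each live, single CD144+ cell two more questions. Does it carry claudin-5, CLDN5? Then it's vascular, and it goes in your comparison tube. Does it lack CLDN5 and carry the leptin receptor, LEPR? Then keep it. Write that down: LEPR positive, CLDN5 negative.

Some of you will ask about NPR3, the famous endocardial marker. It marks the chambers, but valve endothelium doesn't have it. You'd be sending your valve cells to waste.

At the bench, remember that antibodies can't get inside living cells. Choose ones against extracellular epitopes, prove that live vascular cells light up for CLDN5, and set your gates with fluorescence-minus-one controls.

Finally, this gives you valve and chamber endocardium together, and experience with the sort is limited to one line. Try yours, and check by qPCR that genes you didn't sort on, such as endocardial ADGRG6, follow along.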